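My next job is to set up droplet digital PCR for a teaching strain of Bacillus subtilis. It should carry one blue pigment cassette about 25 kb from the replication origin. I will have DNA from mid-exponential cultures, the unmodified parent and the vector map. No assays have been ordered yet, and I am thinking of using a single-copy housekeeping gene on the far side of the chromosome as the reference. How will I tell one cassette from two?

I should choose the reference by position. In Treponema pallidum SS14, droplet digital PCR reads a single copy near the origin about one-third to two-thirds too high against the distant gene tp0574, probably because partly replicated chromosomes hold extra copies of that region. I cannot borrow that figure for Bacillus, but a similar excess would make a correct strain look duplicated. Since the assay is new, I will use a neighbor from the start.

1. I will pick a single-copy gene within roughly 10 kb of the cassette, treating that distance as a guide. It must be absent from the vector, including the homology arms.
2. I will digest with an enzyme that separates tandem cassettes and leaves every amplified target intact, so that linked copies are counted separately.
3. For each assay, I will calculate λ = −ln(negative droplets/total droplets). At equal DNA input, copy number is λ_cassette/λ_neighbor.
4. I will measure the native insertion site against the neighbor in replicate parent cultures, also harvested in mid-exponential growth. Their spread sets my single-copy range.
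5. I will look for extra copies if the cassette repeatedly exceeds that range. Regardless of the ratio, I will test for vector backbone and sequence the locus.

My benchmate asks, "How much can you trust the nearby gene, and what if even the parent reads wrong?"

In SS14, switching to nearby dnaA removes most of the insert's excess, although one copy can still read about a fifth high or low. My parent cultures will show how well it works here. If their ratio is clearly off, I will run both assays on a template carrying the targets in equal numbers. A ratio that stays off points to an assay, which I will redesign. A ratio of 1 points to the sample, so I will prepare fresh DNA and settle the structure by sequencing.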